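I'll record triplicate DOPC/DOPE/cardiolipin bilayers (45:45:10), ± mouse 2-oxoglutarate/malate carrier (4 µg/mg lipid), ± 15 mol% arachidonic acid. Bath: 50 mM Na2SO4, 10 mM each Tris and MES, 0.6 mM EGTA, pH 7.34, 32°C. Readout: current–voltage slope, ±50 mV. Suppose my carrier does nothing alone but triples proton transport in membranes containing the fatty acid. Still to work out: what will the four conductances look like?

The current–voltage slope measures total conductance, which here is a background leak plus fatty-acid-mediated proton transport. Arachidonic acid carries protons by crossing rapidly in its neutral form and returning slowly as the anion. It therefore raises conductance by itself, and a carrier that assists the slow step raises it further.

Sodium at roughly 100 mM outnumbers free protons, at about 46 nM, by some two million to one, so other ions might seem likely to dominate the slope. However, sodium and especially sulfate cross an intact hydrocarbon core extremely poorly, whereas protons have an abundant shuttle and are replenished by the buffers. To hide the tripling, ordinary ion leak would have to exceed the fatty acid's proton conductance substantially. That is unlikely in a well-sealed bilayer, particularly with a carrier that adds no conductance alone. The leak should only pull the total ratio somewhat below three.

If the background is B and the fatty acid contributes F, the four conductances will be B for lipid alone, B for carrier alone, B + F for arachidonic acid alone, and B + 3F for both. As a rough illustration, B of 10 and F of 40 nS/cm² would give 10, 10, 50 and 130 nS/cm², with approximately linear traces over ±50 mV. The expected pattern is thus two matching low values, a clear rise with fatty acid, and a further rise of somewhat under threefold with the carrier, which becomes about threefold after background subtraction.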